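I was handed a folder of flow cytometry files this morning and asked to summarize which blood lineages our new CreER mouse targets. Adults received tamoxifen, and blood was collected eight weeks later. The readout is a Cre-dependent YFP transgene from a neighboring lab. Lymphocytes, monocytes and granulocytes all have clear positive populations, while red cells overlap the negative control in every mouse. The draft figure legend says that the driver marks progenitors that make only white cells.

These positive events arise when a cell inherits the recombined allele and also contains enough YFP to detect. Red cells lose their nuclei, and many reporters are dim in them, so tagged progenitors could be producing invisible descendants in every mouse. I need blood from an animal with this reporter recombined in the germline, run at identical settings. If those red cells are dark too, our negative is uninformative. I will also repeat the same induction with a reporter at another locus that demonstrably labels red cells. Meanwhile, I will describe erythroid contribution as unresolved.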